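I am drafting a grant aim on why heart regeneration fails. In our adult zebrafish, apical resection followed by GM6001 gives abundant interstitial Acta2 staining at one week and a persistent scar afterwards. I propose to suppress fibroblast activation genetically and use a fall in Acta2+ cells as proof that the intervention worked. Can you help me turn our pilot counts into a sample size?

Change the endpoint before calculating animal numbers. Fibroblasts in this model switch on postnb and fn1a/b while acta2 shows no detectable increase, and the Acta2+ cells added by GM6001 do not carry a col1a2 reporter. You could suppress fibroblasts successfully and see no change in your count.

Run a new pilot in fibroblast reporter fish, with uninjured hearts and both treatment arms at days three and seven. Include fli1a to distinguish endocardium, which also expresses col1a2. Measure fibroblast abundance and postnb and fn1a/b within those cells. Choose one as your primary endpoint, and base the sample size on its variation between hearts and the smallest reduction that would matter.

Stain the same hearts for Acta2 and nuclei. Score about 650 cells each, leaving out vessel-associated Acta2+ cells, and calculate what fraction of Acta2+ cells carry the reporter. Expect very few, but verify with a second marker, since the evidence involves just one reporter and inhibitor.

In the proposal, leave these cells' identity undetermined. Neither "myofibroblast-like" nor a claim that they make the scar is supported.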